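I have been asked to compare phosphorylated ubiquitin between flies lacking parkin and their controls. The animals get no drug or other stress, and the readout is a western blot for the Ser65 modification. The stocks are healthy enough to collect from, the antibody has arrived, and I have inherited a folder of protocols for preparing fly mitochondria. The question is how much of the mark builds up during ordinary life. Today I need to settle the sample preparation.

I should lyse whole flies directly in detergent and leave the mitochondrial protocols in the folder. In this mutant, the mark collects on enlarged, broken muscle mitochondria, which probably do not sediment like healthy ones. Exactly where they go is unknown, but a crude isolation can hide most of the difference I am after. A good ATP5A yield would prove little, because the damaged organelles are depleted of it.

For each sample, I will bead-beat 5–20 age-matched flies in 180 µL of cold RIPA with protease and phosphatase inhibitors, using three 10-second bursts with cooling between. After 10 minutes on ice, the membranes should be dissolved, and only then will I throw anything away. I will clear at 21,000 × g for 5 minutes, respin 90 µL for 10 minutes, and save 50 µL.

Each lane gets 30 µg, normalised to total-protein staining, with Pink1-null flies alongside to expose nonspecific bands. Young controls should look nearly blank, although they still contain traces.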